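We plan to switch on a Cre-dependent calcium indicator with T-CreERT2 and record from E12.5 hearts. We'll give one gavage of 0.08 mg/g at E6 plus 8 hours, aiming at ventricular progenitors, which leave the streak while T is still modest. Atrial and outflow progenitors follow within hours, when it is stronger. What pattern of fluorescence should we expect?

Your cell populations differ in two respects, namely when they pass through and how much enzyme they hold. If an activator stays long enough to meet them all, the second difference can outweigh the first.

That gavage acts for 24 hours or more, so it covers all three populations. With Ai14, expect about a third of the ventricular myocardium to be labelled, against nearly nine tenths of the atria and outflow tract, probably because the later cells have more Cre. Your indicator's efficiency may differ, but I'd suspect the same ranking, and patchy ventricles could be mistaken for weakly signalling ones.

An early dose can't be trusted to overcome a driver that strengthens, and dosing a day ahead of T just makes labelling sparse. For ventricular signal without atrial signal, use Foxa2-CreERT2 at E6 plus 21 hours. Plan on roughly 10% coverage, some outflow label and some empty hearts, and stain E12.5 sections for the indicator to verify that the atria lack it.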